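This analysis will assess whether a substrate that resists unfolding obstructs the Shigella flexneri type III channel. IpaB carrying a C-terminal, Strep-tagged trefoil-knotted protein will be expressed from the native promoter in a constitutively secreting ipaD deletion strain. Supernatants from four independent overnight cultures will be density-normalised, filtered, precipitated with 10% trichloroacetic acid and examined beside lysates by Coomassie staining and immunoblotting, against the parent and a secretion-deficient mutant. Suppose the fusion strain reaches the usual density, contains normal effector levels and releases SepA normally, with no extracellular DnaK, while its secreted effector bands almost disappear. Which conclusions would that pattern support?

The first consideration is whether obstruction could produce so large an effect. The channel is roughly 2 to 2.5 nm wide, while a small folded domain is roughly 3 to 5 nm across. The N-terminal IpaB signal can therefore engage the apparatus while the knotted domain remains unable to follow. A cell has roughly tens to a hundred channels and probably makes thousands of IpaB molecules per generation. Fusion supply should thus exceed both the existing channels and those added during growth. Since normal substrates pass in seconds, a stall lasting many minutes would remove most export capacity.

The main alternative is that the foreign protein harms the cells or suppresses effector synthesis. To make the bands almost disappear, it would need to cut output by roughly tenfold or more. Normal lysate effector levels exclude a shortage of substrate on that scale. Final density alone could conceal slower growth, but normal release of SepA, an autotransporter exported independently of the type III system, shows that general synthesis and export remain functional. SepA also confirms supernatant recovery and precipitation, while absent DnaK argues against appreciable lysis. General toxicity is therefore an unlikely explanation.

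A narrower possibility is that the fusion reduces needle assembly or occupies the sorting platform without entering the channel. Native expression makes gross disruption of assembly unlikely, and IpaB is not needed to build the needle. Arrest at the entrance, however, would give the same supernatant pattern as arrest within the channel.

The pattern would support the conclusion that the fusion specifically blocks type III secretion, including that of other effectors, and obstruction by an unfolding-resistant substrate is the likeliest explanation. It would not locate the stalled protein or show that knot topology, as opposed to fold stability, is responsible. Those claims would require detecting the fusion in isolated needle complexes and comparing it with other fusion partners.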